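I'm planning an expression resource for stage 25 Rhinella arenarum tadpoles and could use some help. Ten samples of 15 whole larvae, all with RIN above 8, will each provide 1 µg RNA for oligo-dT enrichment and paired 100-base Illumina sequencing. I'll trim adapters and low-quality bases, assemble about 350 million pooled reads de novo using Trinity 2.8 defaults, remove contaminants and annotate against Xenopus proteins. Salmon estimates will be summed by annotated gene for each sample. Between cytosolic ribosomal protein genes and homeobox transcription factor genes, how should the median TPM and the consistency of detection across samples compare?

Cytosolic ribosomal protein mRNAs are polyadenylated and abundant in nearly every cell of a growing tadpole. Homeobox genes are expressed modestly and in restricted tissues, so whole larvae dilute them further.

Their short transcripts and high conservation make ribosomal protein genes easy to assemble and annotate. Rare homeobox transcripts may be fragmented or assigned to the wrong paralogue, and Trinity's redundant isoforms could split counts, although summing by gene largely resolves that. These effects are small beside the difference in abundance. At about 35 million reads per sample, a transcript at 1 TPM yields roughly tens of reads, and pooling 15 larvae smooths individual variation, so dropouts should mainly affect the rarest transcripts.

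As rough estimates, expect a median of many hundreds to a few thousand TPM for ribosomal protein genes and around 1 to 10 TPM for homeobox genes, a gap of two to three orders of magnitude. Essentially all ribosomal protein genes should appear in all ten samples. Many homeobox genes will too, but the weakest will be detected patchily, making that group less consistent overall.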